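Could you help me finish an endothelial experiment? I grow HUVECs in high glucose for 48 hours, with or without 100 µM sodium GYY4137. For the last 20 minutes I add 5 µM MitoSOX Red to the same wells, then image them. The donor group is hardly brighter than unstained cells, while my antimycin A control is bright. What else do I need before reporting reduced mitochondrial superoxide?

You first need to show that the donor wells contained working probe. Sodium GYY4137 at 100 µM can quench 10 µM MitoSOX in nematode plates, imitating superoxide suppression. Support for that is thin and the chemistry is unresolved, but your nearly blank cells make it worth checking. Antimycin alone says nothing about it.

Set up four cell-free conditions with your usual timing: vehicle (A), donor (B), vehicle with dye (C), and donor with dye (D). Read them in medium, then in buffer containing xanthine and xanthine oxidase, because unoxidized MitoSOX gives little light. If (D − B)/(C − A) falls convincingly below one, your current images cannot support the claim.

Next, make the essential change and stain only after removing the donor. Rinse three times, then load all wells in identical donor-free solution for the shortest workable time. Try this on a small scale first. Include control cells that meet the donor just before rinsing, which should stain normally.

Finally, check for depolarization, which reduces loading, and confirm any decline with an encoded mitochondrial sensor, since intracellular donor could survive the rinses.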